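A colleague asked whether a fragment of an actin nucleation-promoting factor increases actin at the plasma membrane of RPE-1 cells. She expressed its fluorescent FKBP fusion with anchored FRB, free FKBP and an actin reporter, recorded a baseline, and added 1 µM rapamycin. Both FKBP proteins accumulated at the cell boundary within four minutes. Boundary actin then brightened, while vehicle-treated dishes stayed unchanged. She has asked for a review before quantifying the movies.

Her experiment is suitable for analysis as it stands. Rapamycin alone falls short when the cytoskeleton retains a fusion, as can happen with full-length DAAM1. The sign is that free FKBP relocates while the fusion stays behind, and a latrunculin pulse is then used to release it. Here the two arrived together within minutes. Depolymerizing actin would add a needless disturbance and turn her experiment into a measurement of recovery.

She should define the membrane as the outer 1 µm of each cell. For every frame, she should divide its mean intensity by the cytoplasmic mean, doing this for both the fusion and actin. She should also plot the two regions individually, because a dimming interior can lift the ratio without any gain at the boundary. The vehicle movies need the same analysis.

If the increase holds up, she can report that recruiting the fragment promotes actin accumulation at the membrane. Establishing how it does so would take further work, such as recruiting a version unable to stimulate assembly.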